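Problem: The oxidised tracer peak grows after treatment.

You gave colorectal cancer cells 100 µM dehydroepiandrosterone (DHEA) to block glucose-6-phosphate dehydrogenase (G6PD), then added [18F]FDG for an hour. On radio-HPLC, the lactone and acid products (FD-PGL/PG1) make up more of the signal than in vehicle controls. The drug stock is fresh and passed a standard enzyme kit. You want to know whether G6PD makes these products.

Knock down G6PD and hexose-6-phosphate dehydrogenase (H6PD) separately before changing the dose. DHEA can enlarge this peak and roughly double or triple uptake, even when G6PD knockdown removes most of the peak and H6PD knockdown leaves it nearly intact. G6PDi-1 can cause a rise too, so a second drug will not settle the question.

1. Blot for both proteins to choose the labelling time, usually around 72 hours after transfection.
2. Label living cells for an hour at 1 g/L glucose, then extract in cold 3:1 methanol and buffered saline.
3. Divide the FD-PGL/PG1 area by the total peak area. Assign the products to an enzyme only if its knockdown lowers them.
4. Retest DHEA against vehicle in lysates, using 30 mM FDG-6-phosphate or glucose-6-phosphate with 0.6 mM NADP+, and read at 340 nm. Your kit's natural substrate cannot predict the tracer's response.
5. Inspect FDG-1-phosphate, as an accompanying increase suggests wider metabolic changes.

The rise alone demonstrates neither drug failure nor faster native glucose flux. Reports are few and conflicting, so confirm the pattern in independent cultures of your line.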